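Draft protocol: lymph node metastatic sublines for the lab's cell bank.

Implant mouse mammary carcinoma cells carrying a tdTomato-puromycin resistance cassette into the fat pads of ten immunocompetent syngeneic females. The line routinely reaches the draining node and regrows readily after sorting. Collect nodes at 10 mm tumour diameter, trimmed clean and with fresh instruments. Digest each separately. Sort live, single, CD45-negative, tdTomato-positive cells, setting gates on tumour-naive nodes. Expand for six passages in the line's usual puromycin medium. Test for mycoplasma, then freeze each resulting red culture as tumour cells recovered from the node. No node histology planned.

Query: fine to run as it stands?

The claim on the vial is that these are tumour cells recovered from a node, so I'm looking for ways that could be false or the cultures could fail. Fluorescent proteins and resistance markers can be immunogenic in immunocompetent mice, causing rejection or loss of expression. But your line routinely reaches the node and regrows after sorting, so that worry is small. Any cells that silenced the cassette would be missed, which lowers yield without making the recovered cells something else.

Could host cells pass as red? Macrophages take up tumour material and can carry its fluorescence, but the CD45 gate removes most of them, and singlet gating limits attached passengers. Naive nodes won't reproduce that uptake, so a few stromal cells with borrowed signal might slip through. They would have no resistance gene, however, and six passages in puromycin should eliminate them while diluting any borrowed protein. Tumour and host cell hybrids could survive, but they should be rare and nothing here points to them.

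Next is carryover from the primary, since the draining node can sit close to a fat pad tumour. Clean trimming and fresh instruments address that reasonably, and separate digestion keeps the sublines independent. Histology would show whether the cells formed established deposits or were simply lodged in the sinuses, but your label claims neither, and sectioning would consume tissue you want to sort. Culture will also select among the recovered cells, which would matter for a later claim of enhanced metastatic ability but doesn't alter their provenance.

I'm fairly confident this is fine to run as written. Some nodes may yield no culture, but those that grow red under selection and pass the mycoplasma test can reasonably be banked under your proposed description.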